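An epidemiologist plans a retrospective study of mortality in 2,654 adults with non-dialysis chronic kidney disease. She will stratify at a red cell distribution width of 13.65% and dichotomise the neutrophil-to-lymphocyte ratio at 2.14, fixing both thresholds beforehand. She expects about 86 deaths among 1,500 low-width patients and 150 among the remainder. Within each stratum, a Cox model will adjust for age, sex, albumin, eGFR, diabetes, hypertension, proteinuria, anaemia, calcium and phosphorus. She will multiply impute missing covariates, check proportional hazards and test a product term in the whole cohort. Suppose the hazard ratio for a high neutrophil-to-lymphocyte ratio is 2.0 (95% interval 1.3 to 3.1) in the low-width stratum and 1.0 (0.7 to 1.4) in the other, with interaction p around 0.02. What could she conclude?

I would first check whether the low-width model has enough deaths. It has 86 for about eleven terms, or roughly eight per term. That could inflate the log hazard ratio slightly, but nowhere near enough to turn 1 into 2. The intervals imply standard errors of about 0.22 and 0.18 on the log scale, so the difference of 0.69 has a standard error near 0.28. That gives p of roughly 0.015, in good agreement with her product term, and her fixed thresholds mean it did not come from searching for cut-offs.

Could risk already be saturated in the high-width group? Mortality is about 13% there against 5.7% in the low-width group, leaving ample room for a doubling. A higher baseline does shrink the ratio produced by a given absolute excess, though. If about half the patients have a high neutrophil-to-lymphocyte ratio, low-width mortality is roughly 3.8% versus 7.6%. The same excess in the other stratum would give about 11% versus 15%, a ratio near 1.35. That sits at the edge of her interval, so it fits poorly, although a claim about absolute risks would need its own analysis.

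She can reasonably conclude that red cell distribution width modifies the association on the hazard ratio scale. A high neutrophil-to-lymphocyte ratio predicts about twice the adjusted mortality hazard below 13.65%, with no evident association above it, where an increase of up to about 40% remains compatible with the data. This is moderate evidence of a prognostic interaction in this cohort, without establishing that either marker causes death.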